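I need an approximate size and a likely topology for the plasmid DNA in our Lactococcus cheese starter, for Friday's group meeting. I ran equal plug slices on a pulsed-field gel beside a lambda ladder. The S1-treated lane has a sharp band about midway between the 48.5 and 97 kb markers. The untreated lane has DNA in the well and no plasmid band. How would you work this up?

Read this in the usual way, as circular plasmid DNA that S1 has linearized. A band at the same position in both lanes would need more care, because a circle released from the well can hide under a plasmid that migrates without treatment. Your untreated lane has no plasmid band, so that ambiguity does not arise.

Measure the migration of the ladder bands, plot size against distance over the well-resolved range, and interpolate the S1 band. The linear ladder is the right standard because the opened plasmid is now linear too. From your description, expect roughly 70 to 75 kb, provided that the markers are evenly spaced in that region.

Show both lanes on your slide and write, "A plasmid band of approximately 70 to 75 kb appears only after S1 treatment, consistent with a circular plasmid," substituting your measured size. As on any S1 gel, two circles of nearly equal length could share a band, so an exact inventory would rest on a validated assembly. Your question about size and likely topology needs no further experiment.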